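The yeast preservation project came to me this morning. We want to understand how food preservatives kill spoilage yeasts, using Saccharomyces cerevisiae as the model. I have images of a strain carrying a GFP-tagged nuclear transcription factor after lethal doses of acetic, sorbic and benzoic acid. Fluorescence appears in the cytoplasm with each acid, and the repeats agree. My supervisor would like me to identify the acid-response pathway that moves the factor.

I cannot yet assume that these acids do the same thing. One might trigger selective export while another releases nuclear proteins generally, and both would be reproducible. For now, specificity is untested.

What I need most is a matched strain with the same tag on a nuclear paralog of similar size. If the paralog also responds to acid, I will choose an unrelated soluble nuclear protein. Our histone marker could stay put in a damaged nucleus, so it will not do.

I will image both strains under every acid at matched times, starting before membranes fail. From background-subtracted integrated signals, I will calculate cytoplasmic over cytoplasmic plus nuclear intensity, judge shifts against untreated replicates, and confirm by fractionating the native proteins.

An acid that moves only my factor is selective relative to that comparator and merits inhibitor and mutant work. An acid that moves both gets recorded as not specific to my factor. I would need an inert nuclear reporter to call that leakage, and deletion and rescue experiments to say whether it affects killing.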